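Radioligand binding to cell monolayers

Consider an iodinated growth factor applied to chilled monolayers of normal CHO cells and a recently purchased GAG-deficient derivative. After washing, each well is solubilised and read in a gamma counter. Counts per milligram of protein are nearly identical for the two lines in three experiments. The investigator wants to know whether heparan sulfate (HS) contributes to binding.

Each count is a sum over all the cells in a well, including any in the mutant culture that produce HS. These can be present on delivery and become the majority within weeks. If a fraction f binds like the parent, then:

observed mean difference = (1 − f) × true difference.

A culture that is four-fifths positive therefore retains only a fifth of the effect. Further experiments on that stock share the bias.

Because the frequency of such mixing is unknown, examine your own cells. Prepare nonradioactive companion wells of both lines for the day of counting. Detach the cells, allow about an hour in medium after trypsin, and stain with anti-HS antibody 10E4 and a viability dye. Compare flow cytometry histograms with secondary-only controls to estimate f.

If positives appear in the mutant, plate at 0.5–1 cell per well, verify single colonies microscopically, and screen about twenty. Repeat the radioligand assay on a negative clone and a positive sibling, restaining each time. Matching counts above background support HS independence only after these phenotypes are confirmed.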